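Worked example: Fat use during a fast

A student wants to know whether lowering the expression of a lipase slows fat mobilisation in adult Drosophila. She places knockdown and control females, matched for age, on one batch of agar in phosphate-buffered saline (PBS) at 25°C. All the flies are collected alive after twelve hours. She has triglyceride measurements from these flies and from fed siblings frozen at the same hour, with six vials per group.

The choice of fasting medium matters most when time to death is read as the lifetime of the energy stores. Flies held on PBS agar can die days earlier than their reserves require. For that purpose, 2% agar containing the salts, trace metals and buffer of the chemically defined holidic diet is preferable, since it extends survival and exposes late changes in lipid storage.

Here the fast ended at twelve hours, with every animal alive. Early death has neither cut the observations short nor selected which flies were sampled, and fat was measured directly. PBS agar is suitable, and the ordinary analysis applies.

Express triglyceride per fly or relative to protein, treating each vial as one replicate. For each genotype, subtract the fasted mean from the fed mean to estimate net loss. Then fit a two-way analysis of variance with genotype, feeding state and their interaction. The interaction tests whether the knockdown changes that loss. Report the difference and its confidence interval, stating the medium, sex, temperature and length of the fast.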